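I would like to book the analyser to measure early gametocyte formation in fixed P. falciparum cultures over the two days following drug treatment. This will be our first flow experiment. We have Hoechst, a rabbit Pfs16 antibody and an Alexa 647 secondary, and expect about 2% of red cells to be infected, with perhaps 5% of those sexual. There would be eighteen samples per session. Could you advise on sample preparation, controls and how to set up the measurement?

Fix in 4% paraformaldehyde with 0.0075% glutaraldehyde for 30 minutes, permeabilise in 0.1% Triton X-100 for 10, and block in 3% BSA. Stain with primary for an hour, then secondary (1:1,000) and Hoechst (2 µg/mL) for 30 minutes, washing between steps.

Bring uninfected, unstained, single-stained, no-primary, vehicle and gametocyte-rich controls. Titrate the primary in a pilot, starting around 1:500.

Use UV or 405 nm and 640 nm lasers, gating singlets, Hoechst positives, then Pfs16 positives. Your targets are 0.1% of cells, so collect 500,000 events for about 500 positives. Book two to three hours.

Report positives per red cell as well as per parasite. If you treat rings with an artemisinin, Pfs16 positivity may rise in that cycle without extra gametocytes, and gating on DNA content won't exclude stalled asexuals. Keep some culture growing with N-acetylglucosamine or heparin, and confirm increases by counting D-shaped or elongated gametocytes on day 4 smears.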